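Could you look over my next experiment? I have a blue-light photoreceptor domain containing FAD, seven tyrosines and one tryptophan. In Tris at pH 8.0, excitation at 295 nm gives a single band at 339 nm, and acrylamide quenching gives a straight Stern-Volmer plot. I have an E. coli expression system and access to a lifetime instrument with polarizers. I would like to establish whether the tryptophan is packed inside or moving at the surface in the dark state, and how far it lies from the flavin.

The usual approach reads exposure from the peak and quenching slope, but it assumes that only tryptophan emits under 295 nm light. Some protein tyrosines have a pKa of 7-8, and the resulting tyrosinate absorbs there and emits at 340-345 nm. It can mimic partial exposure and bias your slope either way, while leaving one band and a straight plot. I would proceed in this order.

1. Replace the tryptophan with phenylalanine and measure the variant at matched concentration, pH and settings. Everything depends on this control. If its emission is negligible, analyse your data normally and use the native tryptophan in steps 5 and 6.
2. If it emits, titrate its absorbance at 295 nm against pH beside free tyrosine, and fit the pKa. A rise near pH 8 supports tyrosinate, but exclude impurities, unfolding and flavin changes. Subtracting this variant's spectrum is only approximate, because mutation can alter the background.
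3. Label the original site with 7-azatryptophan. Grow a tryptophan auxotroph carrying your construct, wash the cells, starve them for about 30 minutes, and add the analogue before induction.
4. Excite at 310-320 nm and collect near 380 nm. Verify that unlabelled protein shows no band and that labelled protein keeps its light response and recovery kinetics.
5. Fit the dark-state anisotropy decay to r(t) = r₀exp(−t/θ). A correlation time θ near 1 ns means a mobile side chain, while one matching whole-protein tumbling means a fixed one. Mobility favours a surface position without proving it.
6. Measure donor lifetimes with flavin (τDA) and without it (τD). Calculate E = 1 − τDA/τD and R = R₀(1/E − 1)^(1/6), using the half-transfer distance R₀ for your pair. Removing FAD may change the fold, so cross-check against enhanced flavin emission. If the residue is fixed, report a distance range, because the customary orientation factor of 2/3 assumes free rotation.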